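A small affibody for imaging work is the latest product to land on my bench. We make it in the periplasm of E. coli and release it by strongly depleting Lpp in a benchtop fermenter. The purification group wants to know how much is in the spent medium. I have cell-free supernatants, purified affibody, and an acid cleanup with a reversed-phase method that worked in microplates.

Acid cleanup could hide almost everything, because these cells shed membrane vesicles that probably enclose product. Neither microplate success nor good spike recovery excludes that. The evidence comes from a single fusion peptide, so I'll check my affibody directly.

I'll heat untreated, unfiltered supernatant in SDS buffer and run dilutions on a Coomassie-stained Tricine gel beside purified standards. Within their linear range, band micrograms divided by microliters of original supernatant gives g/L. That is the number I'll report until HPLC agrees with it on early, middle and late fermenter samples.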